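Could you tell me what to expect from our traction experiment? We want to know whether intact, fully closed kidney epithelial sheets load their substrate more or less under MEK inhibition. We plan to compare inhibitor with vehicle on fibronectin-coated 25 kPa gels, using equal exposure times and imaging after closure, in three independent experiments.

A comparison at one coverage makes me ask how much depends on the baseline, since a reference that changes between conditions can turn a decrease into an increase. In these cultures, control traction can fall nearly threefold from 80% coverage to closure while inhibited cells stay put, reversing the apparent drug effect.

To mislead you, though, that shift needs you to mix states or carry a conclusion from one to another. You are asking about the load under closed sheets, and measuring exactly that. Their low control traction is the right baseline.

I would tentatively expect higher traction with inhibitor, although the evidence is too narrow to promise a size. Go ahead at your single coverage. Average by gel and then by experiment, and report the difference, with its confidence interval, as the effect in closed monolayers.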